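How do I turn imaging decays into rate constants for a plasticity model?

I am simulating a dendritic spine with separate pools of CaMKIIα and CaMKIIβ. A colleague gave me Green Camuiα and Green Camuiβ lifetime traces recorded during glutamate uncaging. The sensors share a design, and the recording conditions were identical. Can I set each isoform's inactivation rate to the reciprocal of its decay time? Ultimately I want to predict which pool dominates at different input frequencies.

Those reciprocals describe the isoforms only if both sensors assemble properly. Tagging both ends preserves α holoenzymes, but the β version yields many smaller species in cell-line lysate. Sustained activity requires phosphorylation by a neighbouring subunit, so your model could turn tag damage into a predicted frequency preference. The effect in spines is inferred, and endogenous subunits may soften it.

Ask your colleague to run HEK293 lysates of each sensor on Superose 6 with GFP detection, alongside singly tagged versions of the same isoforms. Substantial extra area in late peaks indicates poor assembly, provided a denaturing gel excludes cleavage. Confirm by correlation spectroscopy against a monomeric control, and check that removing the autophosphorylation site actually speeds each sensor's decay.

If a construct fails, change its linkers or add untagged subunits, confirm its size, and take your rates from new recordings. Meanwhile, label the rates as sensor values and rerun the model with β inactivation up to roughly tenfold slower, the scale of autophosphorylation's effect in α. Treat any prediction that changes as unresolved.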